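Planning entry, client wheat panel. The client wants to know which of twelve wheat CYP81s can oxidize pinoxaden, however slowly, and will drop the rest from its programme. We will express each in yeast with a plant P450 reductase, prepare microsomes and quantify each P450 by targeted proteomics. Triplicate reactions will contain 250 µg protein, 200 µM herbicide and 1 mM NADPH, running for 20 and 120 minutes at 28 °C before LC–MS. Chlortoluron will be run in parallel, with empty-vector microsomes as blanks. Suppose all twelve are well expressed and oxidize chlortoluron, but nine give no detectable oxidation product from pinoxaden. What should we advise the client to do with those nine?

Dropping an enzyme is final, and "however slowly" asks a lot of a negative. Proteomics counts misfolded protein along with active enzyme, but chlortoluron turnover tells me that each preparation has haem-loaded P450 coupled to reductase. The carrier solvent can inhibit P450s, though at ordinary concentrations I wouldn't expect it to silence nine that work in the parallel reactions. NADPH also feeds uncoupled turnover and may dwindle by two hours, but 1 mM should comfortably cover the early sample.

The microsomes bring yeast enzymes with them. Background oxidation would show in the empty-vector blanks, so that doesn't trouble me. So far I have assumed that any enzyme able to oxidize pinoxaden will show it in isolated membranes within two hours. Does any control test that? Chlortoluron is a different molecule, and the three positives show only that their own rates clear the detection limit. An enzyme far slower would look blank and still interest this client. Intact yeast offer a much longer exposure, because they maintain the enzyme and supply their own NADPH, although poor uptake could cancel the advantage.

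I could not work out from these facts which format would win. A small amount of experimental evidence indicates that either can miss activity, and that with pinoxaden some wheat CYP81s are blank in microsomes yet yield a little oxidized product, including a carboxylate, in whole cells. The cause is unsettled. A day's feeding of the existing strains would show whether that applies here.

I would advise retaining the nine, since the microsomal negatives may be false. Incubate each induced culture with pinoxaden for about 24 hours, with an empty-vector culture as the control, and look for oxidized products in the supernatants by LC–MS before calling any enzyme inactive.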